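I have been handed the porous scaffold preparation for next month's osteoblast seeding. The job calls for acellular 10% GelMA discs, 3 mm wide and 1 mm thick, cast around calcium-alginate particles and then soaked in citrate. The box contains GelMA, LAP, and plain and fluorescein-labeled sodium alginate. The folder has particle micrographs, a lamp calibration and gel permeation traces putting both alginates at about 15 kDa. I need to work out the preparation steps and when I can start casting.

A hasty schedule would lose a week or more to heating, dialyzing and drying alginate that needs none of it. That treatment matters when the chains are long. Citrate strips out calcium, but material of around 170 kDa can then linger inside crosslinked GelMA, so it first gets three days of stirring at 80 °C to reach about 16 kDa. My traces show that both stocks are already that short. My discs are also thin and contain no cells, so the ordinary soak suits them and I can start tomorrow.

I will gel 20 mg/mL alginate in 13 mg/mL calcium chloride, blend for 30 seconds and spin gently for five minutes. Each gram of dry GelMA gets 16 g of wet particles. After casting with LAP, I will chill for 15 minutes at 5 °C and cure for ten minutes at 365 nm and 10 mW/cm². Then come 48 hours in 55 mM citrate in PBS at 37 °C, and a rinse.

Clearance differs from lab to lab, so I will include a few labeled discs and image their centers before and after.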